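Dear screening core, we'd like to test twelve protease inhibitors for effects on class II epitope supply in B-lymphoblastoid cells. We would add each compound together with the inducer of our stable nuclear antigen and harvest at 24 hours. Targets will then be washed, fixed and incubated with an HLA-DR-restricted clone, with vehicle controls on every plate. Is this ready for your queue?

Thanks for the outline. Compounds acting directly on T cells would normally be our first concern, but washing and fixing the targets largely removes it.

We would hold the run because it looks for inhibition soon after the pathway's source is turned on. If output has to await a build-up of material, the untreated control has nothing yet to inhibit. Class II presentation of stable nuclear antigens generally takes a day and a half or more to emerge after induction. Your vehicle wells will probably be blank, leaving active and inactive compounds indistinguishable.

Please send cells induced for long enough to present steadily, allowing more than a week. We can then reset their surface with 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Unlike what people expect from brief washes, this can eliminate class II recognition together with class I, and the cells live to replenish it.

After neutralising and washing, we'll run a vehicle-only pilot to check survival, confirm a near-zero starting signal, and find a time with clear but incomplete recovery. For the screen, we'll add compounds straight after stripping, fix at that time, and compare recovery with vehicle, including unstripped cells for each treatment.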